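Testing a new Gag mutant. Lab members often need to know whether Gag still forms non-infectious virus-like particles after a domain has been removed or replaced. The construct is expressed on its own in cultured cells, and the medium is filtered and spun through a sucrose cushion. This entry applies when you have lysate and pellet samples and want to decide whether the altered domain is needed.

1. Include full-length Gag and empty vector in your own expression system, since findings from other systems may not carry over.

2. Detect both fractions the same way and compute 100 × (mutant pellet/lysate) / (full-length pellet/lysate). This corrects for expression but measures only pelletable Gag.

3. Always fix producer cells at harvest for thin-section electron microscopy, even when release looks excellent. This step matters most, because a mutant can give a Coomassie-visible band without making recognizable particles. The frequency of this is unknown.

4. Inspect the membrane, cytoplasm and surrounding space in separate transfections, because morphology locates the defect. Round buds and free shells near 100 nm support assembly, while broad dense patches alone suggest it has failed. With a weak band, tethered particles suggest faulty scission and internal particles suggest mistargeting.

5. Image the pellet whenever blot and sections conflict, as sections can miss rare particles. Do not substitute protease protection or myristoylation dependence, which Gag-bearing vesicles could share.

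6. Record unimaged mutants as "particle formation undetermined", so that nobody mistakes release for assembly.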